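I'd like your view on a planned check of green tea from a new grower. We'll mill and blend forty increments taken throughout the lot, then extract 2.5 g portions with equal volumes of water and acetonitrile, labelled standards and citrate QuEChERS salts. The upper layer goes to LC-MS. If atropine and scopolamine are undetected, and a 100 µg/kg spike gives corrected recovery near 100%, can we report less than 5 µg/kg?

Most people would worry first about missing patchy weed fragments, but blending forty increments from across the lot addresses that reasonably well.

I'm more concerned that your extract gets split and only one part is examined. Anything drawn into the other part drops out of the result. In soil analysis, washing separation salts from the heavy mineral fraction also carries off organic carbon, and that pool then looks poorer than it is.

Your lower layer is like those washings. At citrate pH both alkaloids are over 99% charged, and probably remain there in substantial amounts. Their labelled standards would be lost in proportion, so a high spike could show perfect corrected recovery while 5 µg/kg gives no visible peak. Those results would not support your claim.

With spiked tea, the usual water addition markedly reduces the alkaloid signal. Start instead with 20 mL of acetonitrile alone per portion, and shake for 30 minutes before salting. Because the supporting evidence is slim, compare both extractions in your tea at equal acetonitrile volumes, including spikes at 5 µg/kg. Judge them by raw areas, confirm that the low spike is quantifiable, and use water only if that comparison backs it.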